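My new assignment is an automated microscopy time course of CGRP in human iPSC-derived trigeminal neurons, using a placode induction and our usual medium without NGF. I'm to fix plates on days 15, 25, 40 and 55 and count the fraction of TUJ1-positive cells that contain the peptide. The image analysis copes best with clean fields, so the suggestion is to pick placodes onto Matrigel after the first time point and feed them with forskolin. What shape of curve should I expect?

With that design, I should expect a positive start, an early collapse and little CGRP afterward. Placodes grown away from the surrounding flat cells give non-peptidergic neurons. Matrigel and forskolin will limit apoptosis without preventing that loss, so the pictures could look lovely, and I could easily mistake the decline for normal maturation.

If I carry every cell forward, I expect most neurons to stay positive. The flat cells might provide a fate signal or merely general support, and my images won't distinguish those ideas.

So on day 15 I'll use Accutase on the complete well, then plate 200,000 cells/cm² on Matrigel. Crowded fields are the price. I can mask on TUJ1 to restrict the count to neurons, and if that fails, separating mature neurons at harvest for immediate fixation is fine.

This behavior is established for just one induction and medium, so I'll include a purified arm from the same batch, with matching dissociation, density, coating and feeds. Day 25 will give me an early comparison. The main time course will use the mixed wells.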